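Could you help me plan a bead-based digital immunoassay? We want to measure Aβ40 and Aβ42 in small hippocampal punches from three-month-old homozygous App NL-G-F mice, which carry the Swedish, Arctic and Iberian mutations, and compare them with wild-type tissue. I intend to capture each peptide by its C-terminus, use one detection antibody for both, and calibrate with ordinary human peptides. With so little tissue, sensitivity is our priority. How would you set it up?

I would start with 4G8 as the detector. It is tempting to exclude it because the Arctic mutation alters its epitope while leaving the 6E10 site intact. However, on MSD V-PLEX plates, the 4G8 kit has the better sensitivity for brain from four-month-old App SAA homozygotes, which also carry Arctic. It detects wild-type mouse Aβ too.

Your platform, line and age all differ, so confirm the choice by running a dilution series of pooled knock-in extract with each detector. Keep 4G8 if it quantifies both peptides at the dilution your punches require.

Next, test whether your human standards treat the genotypes fairly. Divide pooled extract into aliquots, leave one alone, and give the others equal doses of synthetic Arctic or mouse Aβ40 and Aβ42. For each, divide the measured increase by the expected increase. Unequal recovery could pass for a genotype effect, and the first fix to try is Arctic standards for knock-ins and mouse standards for controls.

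Then run the punches, and present Aβ42/Aβ40 with the concentrations so that any detection bias shared by the two assays cancels.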